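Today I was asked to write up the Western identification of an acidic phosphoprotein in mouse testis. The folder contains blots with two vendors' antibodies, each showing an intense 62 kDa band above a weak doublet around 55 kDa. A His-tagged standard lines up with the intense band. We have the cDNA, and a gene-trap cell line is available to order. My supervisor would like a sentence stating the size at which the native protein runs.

Writing "62 kDa" today could give our protein the size of something else. Antibodies against overlapping regions can share an abundant off-target, and a tag can slow the standard enough to sit beside it. The weak doublet could be the real protein, so each of the three bands needs its own test.

First, I will look up both immunogens. If they overlap, I have only one line of evidence and need an antibody against another region, perhaps the opposite terminus. Extra bands will not disqualify it.

Second, I will transfect empty vector, untagged cDNA and tagged cDNA, and probe adjacent lanes with an antibody to the protein. The untagged product sets the expected position. Any native band above a longer, similarly modified tagged construct is suspect. I cannot simply subtract a few kilodaltons, because the evidence for this approach rests on one acidic, largely disordered protein. These lanes will show whether ours shifts.

Third, I will use mRNA data to pick the age or tissue with the highest expression, giving weak antibodies a fair chance.

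Fourth, and most decisively, I will probe equal loads of depleted and parental lysate with every antibody and look for the band that fades with all of them. Gene traps can leave full-length transcript, so I must check that line by RT-qPCR before trusting it.

Fifth, if there is no clean knockout, I will add a species whose protein differs within one immunogen. The right band should be missing with that antibody yet visible with one against a conserved region. Enriching on phosphate-affinity beads first will make absence informative.

I will accept a band that tracks depletion, reacts with antibodies to unrelated regions and migrates consistently with untagged protein. One that survives effective depletion is probably nonspecific. Mass spectrometry of each purified doublet band can test for phosphorylation. For now, my sentence will list the sizes and leave their identities open.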